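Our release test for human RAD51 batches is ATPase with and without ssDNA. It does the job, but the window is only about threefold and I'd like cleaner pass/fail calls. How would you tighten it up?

Threefold is respectable for human RAD51, so I'd check the DNA ratio once, then focus on reducing scatter.

- Titrate your ssDNA from 1 to 30 nucleotides per monomer and use the best ratio. On long ssDNA, activity can peak near three and then fall, so excess DNA can narrow your window.
- Run a single-use aliquot of a good reference batch on every plate, and report activity relative to it.
- Use triplicate slopes with no-enzyme blanks subtracted, saturating ATP and one lot of ssDNA, such as poly(dT).
- Set separate limits for the rates with and without DNA, since a ratio magnifies noise in the small basal rate. High basal activity also flags contaminating ATPases.
- Base those limits on repeat runs of good batches, starting at the mean ± 3 SD, and confirm that a half-strength sample fails.

Measure protein concentration identically each time, and settle borderline batches with a DNA binding or strand exchange assay.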